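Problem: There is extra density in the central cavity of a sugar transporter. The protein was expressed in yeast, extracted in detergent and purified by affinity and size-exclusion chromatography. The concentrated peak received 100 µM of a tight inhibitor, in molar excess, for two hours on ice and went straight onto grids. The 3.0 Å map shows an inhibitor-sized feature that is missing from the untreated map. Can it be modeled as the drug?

Solution: Yes, model it as usual. An unexpectedly empty site is a concern when an inhibitor is supplied only during extraction and the protein then passes through drug-free columns. Here the purified transporter received excess compound, nothing removed it before freezing, and the untreated map lacks the feature. Fit the inhibitor, refine it with suitable restraints and inspect its contacts. There is no need to prepare another sample. Ligand retention varies between laboratories, so make the routine check that both half maps support your fit.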